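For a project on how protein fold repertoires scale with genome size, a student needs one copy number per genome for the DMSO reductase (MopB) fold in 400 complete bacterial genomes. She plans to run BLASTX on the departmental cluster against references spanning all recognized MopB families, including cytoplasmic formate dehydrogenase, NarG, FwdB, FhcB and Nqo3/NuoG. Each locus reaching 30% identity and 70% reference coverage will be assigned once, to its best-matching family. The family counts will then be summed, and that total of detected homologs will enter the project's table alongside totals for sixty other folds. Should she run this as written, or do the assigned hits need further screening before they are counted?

It helps to begin with what the number is meant to represent. A fold count records how many genes encode a particular structure, whatever those proteins do. Nqo3/NuoG and FhcB lack the usual molybdenum or tungsten cofactor, so including them would be a mistake in a census of active enzymes. They retain the fold, however, and screening for cofactor-binding residues would throw away true members.

Next, consider whether something without the fold could get in. NuoG and some formate dehydrogenases carry iron-sulfur regions that resemble parts of hydrogenases and other proteins. Those regions make up well under half of a typical full-length reference, so a match confined to them will fail the 70% coverage rule. Related families will also hit the same gene, but each locus is assigned only once. Even if it lands in the wrong family, the sum stays the same.

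Now imagine a small genome and a large one going through the search together. Both are complete, so neither loses copies to assembly gaps. BLASTX reads the DNA directly, so differences in annotation quality do not matter either. An occasional recently broken gene may pass, but that is unlikely to move a trend across 400 genomes very far.

What all the genomes share is the chance of missing very distant relatives, because a fold can persist below 30% identity. References from every recognized family keep that loss down, and the table is explicitly recording detected homologs. Further screening of accepted hits could not recover the missing ones anyway.

She should run the search as written and enter the summed counts without further screening. I am confident that the procedure suits a count of detected MopB fold homologs.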